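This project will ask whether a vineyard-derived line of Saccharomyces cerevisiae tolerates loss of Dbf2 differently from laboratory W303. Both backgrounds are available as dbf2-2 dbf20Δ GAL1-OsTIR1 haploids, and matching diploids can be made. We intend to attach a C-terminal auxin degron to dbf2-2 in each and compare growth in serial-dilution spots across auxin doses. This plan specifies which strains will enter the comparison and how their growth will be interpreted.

Strain eligibility. We will install CDC14-TAB6-1 before tagging and confirm it by sequencing. In W303 dbf2-2 dbf20Δ cells, either one or three C-terminal miniAID repeats cause death without galactose or auxin. Direct tagging would thus select for mistargeting or suppressors, which we could mistake for background differences. The dominant CDC14 allele weakens nucleolar retention of the phosphatase, partly bypassing Dbf2. It supports the triple-repeat strain without abolishing its sensitivity to induced degradation.

Test of the new background. Lethality and rescue are established only in W303. We will therefore tag a vineyard diploid homozygous for dbf2-2 and dbf20Δ and heterozygous for CDC14-TAB6-1, then dissect tetrads at 25°C. If tagged spores form colonies only when they inherit the bypass, we will conclude that they require it. Whatever the outcome, both backgrounds will carry it in the comparison.

Construction. All 3×miniAID-kanMX transformants will be selected on YPD with G418 at 25°C and sequenced for retention of the dbf2-2 mutations. Independent clones will be frozen with their markers and wild-type CDC14 status recorded.

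Primary readout. Each clone and its untagged, bypass-carrying parent will be spotted at 30°C on YPD and on 2% raffinose plus 1% galactose containing 0, 0.1 or 0.25 mM indoleacetic acid. Tagged W303 clones must fail only with galactose plus auxin. Growth in each background will be scored against its own parent on the same plate.

Supporting measurements. Western time courses at 30°C will set sampling times and show whether unequal growth reflects unequal depletion. We will record budding, DNA content and lysis, since cells that cannot form colonies may still rebud. Temperature, sugar, auxin and cell-cycle stage will be matched in these comparisons.

Scope. Conclusions will apply to cells with deregulated Cdc14, and will not be extended to tagged wild-type DBF2 or to strains retaining DBF20.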